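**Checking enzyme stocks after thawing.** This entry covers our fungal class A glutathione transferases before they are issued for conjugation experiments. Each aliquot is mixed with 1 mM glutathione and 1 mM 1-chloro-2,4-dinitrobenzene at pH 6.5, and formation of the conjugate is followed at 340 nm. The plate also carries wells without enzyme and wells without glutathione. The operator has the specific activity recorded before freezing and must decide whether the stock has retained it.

A hasty reading of raw slopes overstates activity, because conjugation also occurs spontaneously.

1. Keep glutathione-free wells as negative controls. They need independent scoring with 4-methylumbelliferyl acetate, whose unaided cleavage by these enzymes can be suppressed by glutathione. Here the measured product contains glutathione, so that concern does not apply.
2. Subtract the enzyme-free slope from the complete reaction's initial slope, which removes the spontaneous contribution.
3. Convert to specific activity, so that protein amounts are comparable, and issue the stock if it matches its record within normal assay variation.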